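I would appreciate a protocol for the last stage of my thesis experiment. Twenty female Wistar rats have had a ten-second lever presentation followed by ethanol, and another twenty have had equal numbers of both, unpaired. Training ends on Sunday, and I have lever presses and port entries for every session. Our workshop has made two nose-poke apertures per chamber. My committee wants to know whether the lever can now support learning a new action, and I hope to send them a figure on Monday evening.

Poke counts from a first test can look alike at both apertures even when an ethanol cue is capable of reinforcing responding. Preference may show only in some later sessions, and only in sign-trackers, the rats that engage the lever. Promise the figure for Friday, after four daily tests.

1. On Sunday, identify sign-trackers from the training records. Write down your comparisons, including sign-trackers versus other paired rats.
2. On Monday, remove the port and install both apertures. If you want habituation, let every rat explore briefly with no cue or ethanol. No best duration is known, so pilot one in which poking declines without stopping. Use the counts to balance side preferences when assigning the active aperture. Tuesday can still be null despite this step.
3. From Tuesday through Friday, test without ethanol. The first three active pokes each earn 2.5 seconds of lever, after which a variable-ratio 2 schedule applies. Inactive pokes have no consequence. End 30 minutes after the first active poke, or at 60 minutes if there is none.
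4. Compute each day's effect as paired (active − inactive) minus unpaired (active − inactive). Analyze group, aperture and session together, correcting your planned comparisons for multiple tests.
5. Graph both apertures over all four days, because a preference may emerge and fade. A significant Wednesday beside a nonsignificant Tuesday does not itself demonstrate change.
6. Record interactions with the earned lever. They may distinguish groups from Tuesday, but attraction alone does not establish reinforcement. Check any correlation between training sign-tracking and active pokes within groups, since pooling can inflate it.

Should preference arrive late, avoid telling your committee that aperture exploration masked it. That is unproven, and the rats might simply learn the action gradually. Tell them also that results vary between laboratories. The delay comes from one group's ethanol work, and food cues elsewhere commonly work in one session with no habituation described. Your daily data will check whether it holds for you.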